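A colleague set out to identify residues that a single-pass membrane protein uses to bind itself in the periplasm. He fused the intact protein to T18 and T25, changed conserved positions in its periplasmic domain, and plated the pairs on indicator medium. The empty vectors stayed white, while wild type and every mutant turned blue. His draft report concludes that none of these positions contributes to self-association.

That conclusion is premature, because an anchored fusion can mask a real binding defect. He should delete the tail and membrane helix, then express the whole periplasmic region in the cytoplasm, with N-terminal tags and no signal peptide. Each mutation belongs in both fusions. Provided wild type remains strongly positive, a stable mutant that fades indicates weakened association, regardless of the original plates. This requires a domain that associates without the helix and folds without periplasmic disulfides or cofactors. Precedent is sparse, so he should confirm representative results by crosslinking the intact protein.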